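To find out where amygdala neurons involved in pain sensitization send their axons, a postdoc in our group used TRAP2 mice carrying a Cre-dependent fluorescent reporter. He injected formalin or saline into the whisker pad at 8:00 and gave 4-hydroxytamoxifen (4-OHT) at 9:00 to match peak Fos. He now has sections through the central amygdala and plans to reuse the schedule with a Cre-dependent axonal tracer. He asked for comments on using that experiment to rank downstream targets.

The ranking will depend on which neurons get the tracer, and a one-hour delay probably includes the wrong ones. Handling and puncture activate the central amygdala, leaving CreER available when 4-OHT arrives. Axons from those cells will look just like the axons he wants, and a saline group cannot tell him which are which. Even two hours can be too soon. By about five hours, the procedural response should have faded while formalin-driven activity continues.

He should proceed as follows.

1. Habituate the mice for five days. House them singly from three days before labeling until one day after. Avoid general anesthesia during labeling, since it activates this region.
2. Prepare fresh 4-OHT at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. Give 50 mg/kg intraperitoneally at 13:00 for an 8:00 injection. Oil releases the drug differently and would require a new timing check.
3. Before tracing, pilot formalin and saline at two and five hours, plus a group given only 4-OHT. Select the delay that leaves saline near this baseline and formalin well above it, regardless of which yields the most cells. This choice matters most.
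4. Count hemispheres and subdivisions separately at matched rostrocaudal levels. Expect the strongest labeling in the right capsular division after facial formalin.
5. Confirm that treatment does not alter labeling in primary visual cortex. Then divide each mouse's target cell density by its visual cortex density to correct for individual background.
6. Verify that this ratio is higher with formalin than saline, with mice as the replicates, and only then start tracing.

Five hours is a starting point with preliminary support, and the extent of contamination in his existing sections is unknown. The resulting map will favor neurons active as sensitization emerges and may omit those confined to acute pain.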